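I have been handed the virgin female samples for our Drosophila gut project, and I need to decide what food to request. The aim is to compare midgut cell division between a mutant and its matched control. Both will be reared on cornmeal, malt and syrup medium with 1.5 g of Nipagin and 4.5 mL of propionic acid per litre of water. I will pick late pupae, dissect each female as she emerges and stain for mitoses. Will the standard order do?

Virgins, gut divisions and this recipe together ring a bell. In one facility, vials used to house virgin females on this food repeatedly develop a mucous film. It is thought to increase gut renewal, so it would matter if I were ageing virgins for days and using them as a baseline for mated flies.

But where in my schedule would that happen? Each female goes from her pupal case to the dissecting dish. She never lives or feeds in a vial of adult virgins. Whether the film acts on the gut itself or merely signals something else wrong in those vials, my flies have no holding period in which to meet it. There is nothing here for extra preservative or a food comparison to solve.

What the job does need is the ordinary care of a genotype comparison. I will rear both stocks at the same density and temperature, take pupae from several independent vials, stain the guts together and count them blind. I am putting in the standard food order.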